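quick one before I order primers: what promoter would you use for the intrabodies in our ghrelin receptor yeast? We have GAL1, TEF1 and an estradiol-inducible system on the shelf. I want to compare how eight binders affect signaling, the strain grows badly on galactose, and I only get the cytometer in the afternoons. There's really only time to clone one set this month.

Use the estradiol system. It works in glucose and lets you vary both dose and timing with one set of clones. GAL1 would confound signaling with poor growth, and TEF1 fixes you at one level, with time for binders to change receptor abundance. Before ordering, check that the promoter matches your transcription factor and that its marker is free in your strain.

Clone all eight plus an irrelevant binder into the same centromeric or integrating backbone, with a common tag to check expression. That matters because a poorly expressed binder otherwise looks inactive.

For afternoon readings, grow cells overnight so they stay in log phase, add estradiol around 8, add agonist around 11, and read at 3. Start with 0, 1, 10 and 100 nM estradiol at matched solvent, and use the highest dose that leaves growth and the control's response unchanged. Include samples without agonist, since the ghrelin receptor is constitutively active and binders may shift the baseline.

Run an overnight induction alongside the short one, because prolonged expression can stabilize the receptor and make a blocker look like an enhancer. If your slot moves, stop the samples with cycloheximide and give them all the same maturation time.

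I'd choose TEF1 only if the estradiol system is untested in your hands and you can't check it this week.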